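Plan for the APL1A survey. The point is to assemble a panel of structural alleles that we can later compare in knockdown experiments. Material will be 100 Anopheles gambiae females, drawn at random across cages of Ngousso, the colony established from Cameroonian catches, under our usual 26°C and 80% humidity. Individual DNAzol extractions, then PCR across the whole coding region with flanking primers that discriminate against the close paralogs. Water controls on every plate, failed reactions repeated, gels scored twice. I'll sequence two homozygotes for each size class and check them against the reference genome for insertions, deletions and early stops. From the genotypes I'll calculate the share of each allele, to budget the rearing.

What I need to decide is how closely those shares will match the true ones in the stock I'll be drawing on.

The shares should match the stock to within about 7 percentage points for common alleles, and more closely in absolute terms for rarer ones, at 95% confidence. That is good enough to budget the rearing.

APL1A is autosomal, so 100 females provide 200 gene copies. With roughly random mating, the standard error is the square root of p(1 − p)/200. Approximate 95% ranges are 43–57% for an observed share of 50%, 15–26% for 20%, 7–15% for 10% and 3–9% for 5%. An allele present at 2% has about a 98% chance of turning up at least once, and one at 1% about an 87% chance.

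Colonization and the choice of founding locality may well have left Ngousso with different alleles or frequencies from wild mosquitoes. That would matter if I were describing natural populations. Here the population sampled is the very one that will supply the knockdowns, so whatever its history has done is part of what I want to measure, and it adds no error to these estimates.

Drawing at random across cages makes the sample representative. Paralog-discriminating primers, water controls, repeated failures and double scoring should keep genotyping errors small beside the sampling error, and sequencing will establish what each size class encodes.

For rearing, the useful number is the expected share of homozygotes, which is about p squared. An allele at 50% gives one in 4 females, one at 20% gives one in 25, and one at 10% gives one in 100. Squaring magnifies the uncertainty, so I will budget from the lower confidence limit. For an allele observed at 20%, that means planning on 15%, or roughly 45 females screened per homozygote.

I will go ahead with 100 females, draw the common alleles directly from the stock, and set up crosses to enrich any wanted allele below about 10%.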